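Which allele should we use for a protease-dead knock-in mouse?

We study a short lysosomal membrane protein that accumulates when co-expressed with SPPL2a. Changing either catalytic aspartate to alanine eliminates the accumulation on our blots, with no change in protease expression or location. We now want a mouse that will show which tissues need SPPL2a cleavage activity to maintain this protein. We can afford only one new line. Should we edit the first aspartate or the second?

Best answer: Hold the order, because either allele could answer the wrong question. Catalytic aspartates can also help bind and protect a partner that is never cut. Your mouse could lose the protein through failed binding, and you would blame lost cleavage. Agreement between your two mutants does not exclude this. Choose the allele in cells first.

1. Make several substitutions in the conserved PAL motif, which leaves both aspartates in place. Keep one that expresses and localizes normally but does not detectably cut a known substrate, such as the CD74 N-terminal fragment.

2. Express your protein with vector, wild type, each aspartate mutant and the PAL mutant. Include an active mutant altered near an aspartate to control for local disruption. Assay cleavage for the whole panel.

3. Using normalized abundance, compute R = (mutant − vector)/(wild type − vector), with a confidence interval from independent transfections. Merely failing to differ significantly from wild type does not show equivalence.

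4. Measure binding by co-immunoprecipitation, adjusted for recovered target. A related protease in the same compartment provides the specificity control.

If any inactive construct has R near one, accumulation does not require cleavage. If that construct is the PAL mutant, and the aspartate mutants bind poorly, protective binding at the active site is favored. The PAL allele is then your candidate for removing cleavage alone. If all inactive constructs lose the effect but still bind, proteolysis is favored and an aspartate allele is reasonable. If they all lose binding too, none yet separates the functions.

Before breeding, check mRNA and ideally turnover, then examine the endogenous protein in knockout cells. You can probe active-site occupancy by asking whether your protein blocks cleavage by SPPL2a but not its relative, although such inhibition may occur only with overexpression.

The precedent is limited to one protease and partner, so verify that your own PAL mutant still binds.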